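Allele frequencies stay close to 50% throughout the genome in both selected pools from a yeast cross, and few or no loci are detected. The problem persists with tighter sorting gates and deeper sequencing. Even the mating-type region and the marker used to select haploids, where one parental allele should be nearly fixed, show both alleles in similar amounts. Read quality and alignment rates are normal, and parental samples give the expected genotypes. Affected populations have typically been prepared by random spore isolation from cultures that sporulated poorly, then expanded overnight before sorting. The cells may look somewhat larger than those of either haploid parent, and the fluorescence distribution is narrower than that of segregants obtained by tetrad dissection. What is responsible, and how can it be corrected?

The pools are almost certainly dominated by unsporulated diploids that survived spore isolation and grew overnight. They carry both alleles everywhere, and a heterozygous dominant marker lets them through selection. Confirm by DNA staining against haploid and diploid controls, or by mating-type PCR on single colonies.

Remake the population. Improve sporulation with acetate pregrowth, then 5 to 7 days in well-aerated 1% potassium acetate at about 25 degrees. Kill vegetative cells with Zymolyase followed by detergent, disperse the spores and shorten outgrowth. Ideally, counterselect diploids using canavanine with a heterozygous can1 deletion, and select one mating type with a MATa-specific marker to prevent remating.

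Check ploidy before sorting. If sporulation stays poor, pool a few hundred dissected segregants of one mating type.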